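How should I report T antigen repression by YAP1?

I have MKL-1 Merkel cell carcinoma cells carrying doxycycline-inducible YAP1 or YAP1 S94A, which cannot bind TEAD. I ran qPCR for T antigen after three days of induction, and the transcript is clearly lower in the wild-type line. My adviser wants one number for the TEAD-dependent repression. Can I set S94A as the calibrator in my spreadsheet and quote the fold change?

Best answer: That would probably overstate it. In virus-positive Merkel cells, S94A can push T antigen up while wild-type YAP1 pushes it down, and your ratio would count both movements as repression. If wild-type halved the transcript and S94A raised it 1.5-fold, you would quote threefold for a twofold effect.

Make an inducible GFP line in the same vector, then run all three lines with and without doxycycline. For each, calculate L = log2(induced/uninduced). Give your adviser two numbers, each with a two-sided test:

W = L(YAP1) − L(GFP)

M = L(S94A) − L(GFP)

W measures the repression. If it is negative and M is zero or positive, you have support for TEAD dependence. Similar drops in both suggest overexpression stress or a TEAD-independent effect. Confirm that only wild-type induces the TEAD target CCN1, but remember that flat CCN1 cannot show that S94A leaves T antigen alone.

The rise is unexplained and the evidence comes from very few lines, so measure it yourself and check it with a large T blot around day 6.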